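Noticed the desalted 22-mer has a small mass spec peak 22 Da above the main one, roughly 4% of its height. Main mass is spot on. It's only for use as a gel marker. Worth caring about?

No, that's a sodium adduct, with one sodium replacing a proton to add 22 Da. It's routine in oligo mass spectra and won't affect how your marker runs, so use it as it is.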